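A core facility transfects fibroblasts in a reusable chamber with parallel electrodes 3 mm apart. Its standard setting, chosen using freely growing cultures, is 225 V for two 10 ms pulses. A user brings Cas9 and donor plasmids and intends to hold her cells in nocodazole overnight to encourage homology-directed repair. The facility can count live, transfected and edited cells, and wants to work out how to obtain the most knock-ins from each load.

An edited cell must survive, receive DNA and then integrate the donor. The expected yield is therefore Y = N × S × T × K, where N is cells loaded, S is survival, T is the transfected fraction of survivors, and K is the knock-in fraction of those.

The standard setting balances S against T in untreated cells. Overnight nocodazole shifts that balance, so the same pulse can kill most of the load. Pretreatment raises K only slightly, which cannot repay such a loss. Two routes follow.

The first restores S by weakening the field, E = V/d. The usual field is 225 V/0.3 cm = 750 V/cm, equivalent to 300 V across 4 mm. Arrested cells should start near 625 V/cm, where roughly four in five may survive. Here that means about 190 V.

1. Treat with 0.7 µg/ml nocodazole for 15 hours, since longer exposure reduces survival.
2. Mix about two million cells and 20 µg of ethanol-washed plasmid, at about 2 µg/µl, per 250 µl of Opti-MEM.
3. Test 170, 190 and 225 V, spacing the two pulses 10 seconds apart.
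4. Next day, calculate S as live pulsed cells divided by live cells in an equally seeded, arrested, unpulsed control. Choose the largest S × T.

The second route raises K without prior arrest. Add nocodazole to untreated cells in the chamber at 70 µg/ml, using 7 µl of 2.5 mg/ml stock per 250 µl total. Start at 225 V, plate without drug, and change the medium after 15–18 hours. Apparent K may rise about fourfold, making this the more promising route.

That estimate rests on one reporter line, and experience elsewhere is mixed, so run a matched DMSO control. Measure K after about ten days, with PCR and sequencing of both junctions, because neither antibiotic resistance nor lost fluorescence proves insertion.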